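Early differences can wear away while an experiment runs on, and today's reading gave me two examples. Silenced yeast chromatin strongly blocks an introduced polymerase for the first hours, then leaks, possibly as the enzyme exploits brief openings. Cultures induced continuously show little of the original protection.

In resting yeast living solely on labelled formate, metabolites gain label and can then lose it, probably as starvation releases old carbon. Either way, a late harvest understates what happened.

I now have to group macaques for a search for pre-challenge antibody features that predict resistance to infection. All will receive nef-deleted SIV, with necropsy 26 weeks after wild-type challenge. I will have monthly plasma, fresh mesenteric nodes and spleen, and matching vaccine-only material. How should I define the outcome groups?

My outcome is also read long after the event. Challenge virus could dwindle under immune pressure, much as the repression and the label fade. Grouping by PCR alone would then mix controllers with resistant animals and could bury a real predictor.

Unlike the yeast workers, I can't advance the harvest, so I'll use Nef, which the vaccine lacks, as a footprint. I'll stimulate node T cells with challenge-only Nef peptides, at 5 µg/ml for about 14 hours, read their cytokines, and stain spleen for wild-type Nef, judging both against vaccine-only material. Animals with just these traces will form a probable-controller group, analysed apart from the viraemic animals and from those negative throughout.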